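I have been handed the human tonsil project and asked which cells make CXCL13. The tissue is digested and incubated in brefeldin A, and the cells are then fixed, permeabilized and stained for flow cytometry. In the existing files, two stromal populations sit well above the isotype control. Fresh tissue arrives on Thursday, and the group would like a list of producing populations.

I need to know where that protein sits. My antibody also reaches CXCL13 stuck outside permeabilized cells, so a population that collects it could pass for a producer. Brefeldin A leaves bound chemokine in place, and the isotype cannot expose specific staining.

On Thursday I will stain one aliquot intact and cold before fixation, and another after permeabilization, with matched antibody and settings. After subtracting each background, total minus surface median intensity will approximate each population's internal signal. Since that could include endocytosed protein, I will list a producer only when sorted-cell qPCR agrees.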